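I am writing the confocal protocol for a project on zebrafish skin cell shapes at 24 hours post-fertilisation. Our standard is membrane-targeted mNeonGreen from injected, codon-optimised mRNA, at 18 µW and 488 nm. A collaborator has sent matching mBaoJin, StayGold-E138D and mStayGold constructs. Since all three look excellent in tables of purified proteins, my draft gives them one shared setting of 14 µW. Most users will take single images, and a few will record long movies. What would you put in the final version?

Give each protein its own setting, because 14 µW is likely to underexpose all three. Tables of purified proteins cannot tell you how much fluorescent protein an embryo will accumulate. The reason these monomers underperform is not known, but even your modest reduction would leave E138D with less than half the light it needs.

As provisional values, list 18 µW for mStayGold, which only matches mNeonGreen in such embryos, and 36 µW for E138D, which is about half as bright. mBaoJin is also dimmer than your standard, so mark it as needing a measured increase.

All three resist bleaching better than mNeonGreen, and E138D should last longer even at twice the power. Tell users to expose single images fully and to choose mStayGold for movies.

Then fix the final numbers this way.

1. Verify that all four constructs have the same targeting tag and codon optimisation.
2. Deliver about 40 pg of each into one-cell embryos, mixed with about 40 pg of identically targeted mScarlet3 mRNA as a control for injection variability.
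3. The next day, use one set of acquisition settings to capture three skin fields per embryo, in roughly 20 embryos per group.
4. Correct both channels for laser-off background. Calculate mean green divided by mean red, and average each embryo's fields.
5. Apply Kruskal–Wallis and Dunn's tests. Each candidate's B is its group mean divided by the mNeonGreen group mean, with 1 used where no difference is detectable.
6. Enter 18 µW divided by B in the protocol, provided excitation is below saturation, after seeing that it restores normal counts and image quality.
7. For movies, collect several hundred frames at several powers, three times each. Normalise to initial intensity and judge bleaching between runs that started equally bright.

Specify scanned area and power after the objective. The provisional figures derive from one instrument, with bleaching less thoroughly replicated than brightness, so require fresh measurements for other stages, fusions, temperatures or stable lines.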